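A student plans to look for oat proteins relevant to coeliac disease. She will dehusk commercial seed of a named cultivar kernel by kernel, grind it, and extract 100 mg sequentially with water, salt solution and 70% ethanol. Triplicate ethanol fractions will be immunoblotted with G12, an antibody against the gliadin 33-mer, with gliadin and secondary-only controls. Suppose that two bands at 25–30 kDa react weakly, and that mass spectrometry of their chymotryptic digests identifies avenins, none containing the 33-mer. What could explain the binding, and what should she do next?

G12 recognises a short motif within the 33-mer, principally QPQLPY, so binding does not require the whole peptide. Avenins are ethanol-soluble prolamins with similar proline- and glutamine-rich repeats, and they migrate at about the observed size. As a rough estimate, 100 mg of flour contains 15 mg of protein, including 1–2 mg of avenin. A lane can therefore carry micrograms of avenin, enough to give a faint band even with binding a hundredfold or more weaker than that of gliadin.

Stray wheat, barley or rye is an alternative, since commercial oats often contain them. One wheat grain per thousand would contribute roughly 10 µg of gluten per 100 mg, which G12 could detect. Here, however, each kernel is handled and dehusked, so foreign grains would be noticed and most adhering dust discarded with the husks. Wheat contamination should also produce bands resembling the gliadin control, largely at 30–45 kDa and above. Two bands confined to the avenin region make it unlikely.

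The other uncertainty is that mass spectrometry identifies the proteins in a band without showing which one binds the antibody. Several avenins may migrate together, and their repeats may be incompletely covered. That limits assignment of the exact epitope, but gives little reason to invoke a hidden protein from another cereal.

The likeliest explanation, given a clean secondary-only control, is weak cross-reaction with avenin sequences resembling the G12 epitope. She should search the identified sequences for near matches, synthesise those peptides and test them in a competitive G12 ELISA beside the 33-mer and scrambled controls, then check that active peptides also suppress the two bands. Antibody binding does not establish harm in coeliac disease, so promising peptides should next be tested for survival of digestion and for stimulation of patient-derived T cells, with and without transglutaminase deamidation.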